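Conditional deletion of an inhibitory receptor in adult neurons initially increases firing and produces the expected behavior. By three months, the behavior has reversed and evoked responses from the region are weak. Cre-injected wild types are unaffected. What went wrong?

Possibly nothing went wrong technically. My best bet is that chronic disinhibition has either killed the neurons or driven them to compensate, so your gain of function has become a loss of function. The wild type controls argue against Cre or viral toxicity alone, provided dose and survival time were matched.

I'd check for cell loss first, since it readily explains both weak responses and a reversed behavior, especially one resembling a lesion of that region. Adult loss of GABA-A γ2 can kill paraventricular hypothalamic neurons over two to three months, probably through excitotoxicity, though other receptors and regions may differ. A healthy developmental knockout doesn't rule this out, since young neurons may compensate. Count NeuN-positive cells in existing tissue and stain for GFAP, Iba1 and cleaved caspase-3. Don't rely on the viral label, which can fade, on recordings, which sample only survivors, or on negative cell death markers, since the dying may be long over. Fewer neurons with gliosis would largely settle it.

If the neurons are present, homeostatic compensation is next, through weaker excitatory synapses, reduced intrinsic excitability or increased inhibition through other receptors. Patch Cre-positive cells and measure firing against injected current, along with miniature EPSCs and IPSCs. The same recordings can reveal the less likely possibility of depolarization block, in which cells sit depolarized and recover spiking when you hyperpolarize them. High baseline firing can also mask evoked responses, so inspect raw rates before normalizing.

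In hippocampus, cortex or amygdala, also consider unnoticed seizures, which can cause both damage and remodeling. Video EEG during the transition would detect them.

For the next cohort, pair behavior with recordings and histology at about 2, 4, 8 and 12 weeks, including floxed littermates given a virus without Cre. If cells are dying, test before degeneration begins and aim for sparser or heterozygous deletion, again checking survival through the endpoint. If they are adapting, use an acute manipulation, such as a local antagonist or chemogenetic activation, to ask what the receptor or the increased firing does before compensation. Either way, report the early and late phenotypes separately, because the late one can't be read as the receptor's normal function.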